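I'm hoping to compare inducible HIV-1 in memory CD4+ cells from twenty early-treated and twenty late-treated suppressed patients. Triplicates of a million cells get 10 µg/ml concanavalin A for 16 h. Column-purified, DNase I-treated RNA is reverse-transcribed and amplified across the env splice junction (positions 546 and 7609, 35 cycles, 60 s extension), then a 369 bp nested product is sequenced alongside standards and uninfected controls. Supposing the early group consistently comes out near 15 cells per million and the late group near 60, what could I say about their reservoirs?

I'll follow an infected memory cell through the assay. It enters culture resting, with its provirus largely silent. Concanavalin A cross-links its surface receptors, calcium rises within minutes, and NFAT, NF-κB and P-TEFb become available over the following hours. If the provirus responds, Tat amplifies transcription and spliced env RNA accumulates. At 16 hours the cell has not yet divided, and there has been too little time for meaningful viral spread. Some cells will clump or die, but I see no reason for that to differ fourfold between groups. The cell is harvested in the induced state I want to measure.

After lysis, could its proviral DNA pass as RNA? It would have to survive column purification and DNase I, then amplify across primers about 7 kb apart with a 60 second extension, which is very unfavourable. A provirus with a large internal deletion could give a shorter template, but it would also have to retain the nested primer sites and yield the expected sequence. Such rare survivors are very unlikely to explain a consistent gap of 45 cells per million.

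The cell might also stay silent, since one stimulation induces only some proviruses, or it might transcribe a provirus too defective to make infectious virus. That limits what I can call the measurement, but it leaves the comparison of inducible RNA valid. Because the RNA is pooled, the numbers are cell equivalents calibrated against the standards.

I could say that early-treated patients have an approximately fourfold smaller inducible reservoir in circulating memory CD4+ cells, about 15 versus 60 cell equivalents per million expressing spliced env RNA after stimulation. That fits early treatment limiting reservoir seeding. I would not present these values as counts of total proviruses or replication-competent virus.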